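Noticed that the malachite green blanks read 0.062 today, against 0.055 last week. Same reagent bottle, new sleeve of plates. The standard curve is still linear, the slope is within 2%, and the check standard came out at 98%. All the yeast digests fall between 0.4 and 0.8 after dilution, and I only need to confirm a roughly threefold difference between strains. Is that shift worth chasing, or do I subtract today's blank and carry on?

Subtract today's blank and carry on. A shift of 0.007 is less than 2% of your lowest reading and cannot create or hide a threefold difference. The linear curve, steady slope and 98% check standard all say that the assay is working.

The new plates could easily account for it, as could a week's ageing of the reagent or a few minutes' difference in development time. Use the blank and standards from the same plate as the samples, and subtract the blank from both. Keep the strains you are comparing on one plate and read them at the same time after adding reagent, since the colour drifts.

I would only look further if the blank kept climbing over several runs, say to double its usual value, or if replicate blanks began to scatter. In that case, read plain water in a few wells of each plate type. If those differ by as much as the blanks do, it is the plastic. If they match, try fresh water and detergent-free containers, then fresh reagent. For today, just note the new plate lot beside the blank value.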